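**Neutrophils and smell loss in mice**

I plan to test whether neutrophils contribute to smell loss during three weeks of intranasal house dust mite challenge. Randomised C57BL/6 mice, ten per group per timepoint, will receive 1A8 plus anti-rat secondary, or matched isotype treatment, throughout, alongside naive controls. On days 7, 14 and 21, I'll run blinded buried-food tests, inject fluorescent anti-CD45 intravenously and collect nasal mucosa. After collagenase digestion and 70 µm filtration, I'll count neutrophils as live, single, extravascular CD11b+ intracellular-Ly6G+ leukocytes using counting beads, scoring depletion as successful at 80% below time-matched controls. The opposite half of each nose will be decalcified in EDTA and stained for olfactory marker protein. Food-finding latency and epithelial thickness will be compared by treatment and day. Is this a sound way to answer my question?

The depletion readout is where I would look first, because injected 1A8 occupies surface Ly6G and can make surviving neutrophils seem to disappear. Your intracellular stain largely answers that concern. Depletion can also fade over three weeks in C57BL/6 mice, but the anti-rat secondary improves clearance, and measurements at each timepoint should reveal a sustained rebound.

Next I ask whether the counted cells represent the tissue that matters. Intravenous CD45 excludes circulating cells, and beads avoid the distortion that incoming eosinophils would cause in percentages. Yet a single threshold assumes that all those cells are depleted about equally. That seems safe, because they all carry Ly6G and meet the same antibody. Nothing in the design would predict otherwise, but it has been observed experimentally that nasal neutrophils comprise Siglec-F+ and Siglec-F− subsets, and that over three weeks the first can stay suppressed while the second falls erratically. The cause is unknown and results are sparse and mixed, so this is a risk to check in your mice.

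Suppose Siglec-F+ cells make up 30% of neutrophils and fall by 90%, while the rest fall by 20%. You would record 41% depletion and might dismiss a real improvement in smell, despite having nearly removed one population.

I would add Siglec-F to the panel and score each subset's absolute count against the 80% threshold at every timepoint, then read the smell results according to which cells were actually lost.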